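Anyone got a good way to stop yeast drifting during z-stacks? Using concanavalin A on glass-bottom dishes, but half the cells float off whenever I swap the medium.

My best bet is a weak coating, since concanavalin A loses its grip with repeated thawing and binds poorly in rich medium.

1. Cover the glass with fresh 1 to 2 mg/mL ConA for 20 minutes, remove it, rinse with water and air dry. Including 1 mM each of CaCl2 and MnCl2 in the solution helps binding.
2. Wash log-phase cells into synthetic medium, since YPD components compete for the lectin.
3. Let them settle for 10 to 15 minutes, then rinse off loose cells before choosing fields.
4. Swap medium slowly at the dish wall, half the volume at a time, keeping the glass wet.

If they still lift, clean the glass with plasma or 1 M NaOH before coating. For frequent swaps, a CellASIC plate traps cells mechanically.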